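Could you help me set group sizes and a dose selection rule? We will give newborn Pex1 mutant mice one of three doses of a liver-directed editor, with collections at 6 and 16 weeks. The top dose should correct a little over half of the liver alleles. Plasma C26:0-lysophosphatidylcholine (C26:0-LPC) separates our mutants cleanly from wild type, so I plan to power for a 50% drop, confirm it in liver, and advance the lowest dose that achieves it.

Change the endpoint before calculating anything, because your rule could reject every effective dose. Expect C26:0-LPC to stay near untreated levels in both plasma and liver, even at your top dose. It is a minor pool with its own supply and turnover, so it can persist while total hepatic C26:0 normalizes.

Make plasma phytanic acid primary, since it comes from food and a corrected liver clears it. Confirm with hepatic C27 bile acid intermediates and total hepatic C26:0. Total plasma C26:0 will probably fall only mildly.

For 80% power at a two-sided 5% level, start with about 16 × (SD / difference to detect)² mice per group, using phytanic acid values, then allow for multiple comparisons.

Calculate (untreated − treated) / (untreated − wild type) with confidence intervals. Advance the lowest dose meeting a preset rescue target at 16 weeks, because low doses can catch up after week 6. Check that editing, ABCD3 and histology agree.

Keep C26:0-LPC as an exploratory measurement. These expectations rest on one mouse model, and its persistence is not known to be permanent or harmless.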